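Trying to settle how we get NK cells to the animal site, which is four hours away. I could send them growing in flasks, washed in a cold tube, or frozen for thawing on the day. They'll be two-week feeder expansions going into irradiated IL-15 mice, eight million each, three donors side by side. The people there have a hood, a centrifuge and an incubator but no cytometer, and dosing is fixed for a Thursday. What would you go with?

I'd send them washed in a cold tube on Thursday morning and inject that afternoon. Expanded NK cells generally tolerate a few hours cold, and you can do the flow checks at home and treat all three donors identically.

1. Start the expansions together, two weeks ahead, growing surplus. Check CD56, CD3 and residual feeders before irradiation, leaving time to deplete T cells if needed. Have a mycoplasma result in hand.
2. On Tuesday, wash and reseed all three without any cytokines. Cells straight from cytokines can cause donor-dependent weight loss in irradiated IL-15 mice within 48 hours. The benefit of resting varies between labs, so pilot each donor against unrested cells and irradiation alone, checking weights and engraftment.
3. Harvest early on Thursday, wash and resuspend at about 5 to 10 million per mL in Plasma-Lyte or a similar buffer with 1 to 2% human albumin. Send 12 million per mouse to cover losses.
4. Ship at 2 to 8 degrees with a temperature logger, keeping tubes away from frozen packs. Use a dedicated courier or drive them, aiming for under eight hours from harvest to injection.
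5. On arrival, have them spin at 300 g for five to ten minutes, resuspend in PBS, pass through a 40 micron strainer and count with trypan blue. Send a haemocytometer if necessary, and check they have a microscope. Agree a viability cutoff beforehand, such as 80%.
6. Adjust to 40 million live cells per mL and inject 200 microlitres slowly, letting each dose lose its chill and alternating donors between mice. Weigh daily afterwards.

Flasks are better if dosing is early or the courier is unreliable. Send them on Wednesday, filled with cytokine-free medium to continue the rest, with unvented caps and at room temperature. The site can restore normal volume and venting, incubate overnight and wash on Thursday.

Frozen cells are best as a backup, or if the donors can't be synchronised. Thawing on the day costs recovery and function unevenly between donors, so send double and allow one to two days in IL-2 before the same rest.

Do a mock shipment with rested cells first, checking viability and killing afterwards, and confirm that all three cultures pass before anyone irradiates the mice. Keep irradiation light, starting at 0.9 Gy for NOG-IL-15 or up to 1.5 Gy for NSG-IL-15, about four days before dosing.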